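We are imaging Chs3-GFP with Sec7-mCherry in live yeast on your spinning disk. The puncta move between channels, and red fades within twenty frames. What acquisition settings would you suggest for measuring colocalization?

I would start with a single focal plane, both channels captured as close together as possible, and much less 561 nm light. Late Golgi compartments move enough that even a half-second delay can separate real partners.

1. Use simultaneous acquisition if the system has two cameras or an image splitter. Otherwise, use triggered laser switching with a multiband emission filter, so that no filter wheel has to move.
2. Start at 50 to 100 ms per channel, aiming to finish each pair within about 200 ms. If you need stacks, take both colors at each plane before moving, with steps of about 0.3 µm.
3. Use a 100x objective of NA 1.4 or higher, with pixels of roughly 65 to 110 nm at the sample. Bin if yours are much smaller.
4. Try halving the red laser power, then adjust until puncta are just reliably detectable. Focus in transmitted light and blank the lasers between exposures.
5. Take one image pair from each of many fresh fields, since colocalization does not require a movie. For dynamics, try one pair every 2 to 3 seconds for two minutes.
6. Image log-phase cells in synthetic medium on concanavalin A coated glass, which keeps them still and the background low.

Use multicolor beads to register the channels and single-tag strains to check bleed-through, especially with simultaneous excitation. Offsets in a consistent direction suggest misalignment, whereas random ones suggest movement.

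For analysis, score the fraction of internal Chs3 puncta that overlap Sec7, excluding the bud neck and cortex. Expect only partial overlap. Aim for 50 or so cells from each of three cultures, and estimate chance overlap by rotating one channel within each cell.

If red is still limiting, retag Sec7 with the brighter mScarlet-I, or with HaloTag and a Janelia Fluor dye for long movies. Brief formaldehyde fixation eliminates movement, at some cost in signal.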